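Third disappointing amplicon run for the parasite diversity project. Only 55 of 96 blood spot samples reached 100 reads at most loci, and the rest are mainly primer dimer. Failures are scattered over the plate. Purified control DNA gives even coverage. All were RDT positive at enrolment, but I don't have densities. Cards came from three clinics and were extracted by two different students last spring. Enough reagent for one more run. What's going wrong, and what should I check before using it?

My best bet is too little parasite DNA in the failing samples. Primer dimer takes over when template is scarce, even control coverage suggests the panel works, and scattered failures argue against a plate effect. RDT positivity doesn't guarantee enough DNA, especially as HRP2 persists for weeks after treatment. Next most likely are poor extraction or card storage, followed by inhibitors such as haem or Chelex carryover.

Before using any sequencing reagent, sort the results by clinic and student, and see whether the same samples failed each time. Then run a parasite qPCR on all 96 with blood spot standards, plus a human target. Include a dozen failures and a few successes both neat and diluted 1:5.

If parasite signal is weak but human signal is normal, density is the likely problem. Re-extract from two or three punches into about 50 µL, and consider selective whole genome amplification, bearing in mind that it can distort clone proportions. Overnight lysis in hot guanidine can give the same pattern by losing scarce parasite DNA while sparing human DNA, so if either student did that, try a few fresh punches with a one to two hour lysis and compare parasite Cts.

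If both signals are weak, suspect extraction or extract storage where failures follow a student, and card damage where they follow a clinic. Fresh punches should rescue the former but help little with the latter. If dilution delays the Ct by much less than the expected 2.3 cycles, you have inhibition, so dilute or clean up those extracts. If failures have plenty of clean parasite DNA, look at pipetting and library preparation instead.

For the last run, plot previous coverage against Ct and set a cutoff where samples start failing. Pool weak and strong samples separately, remove dimers with one or two bead cleanups at your protocol's ratio (often around 0.8×), and check fragment traces before combining. Gel purify if dimer persists, because it clusters preferentially and steals reads. Include a negative and low density control spots, around 10 and 100 parasites/µL.

If few samples can be rescued, fill the run with other qPCR screened cards and report the exclusions, since dropping low density infections can bias diversity estimates.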